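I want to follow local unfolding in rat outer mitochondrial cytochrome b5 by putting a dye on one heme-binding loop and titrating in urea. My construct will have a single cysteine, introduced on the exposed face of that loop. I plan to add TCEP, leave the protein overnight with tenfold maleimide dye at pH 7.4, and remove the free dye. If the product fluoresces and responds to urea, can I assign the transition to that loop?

Not on that evidence. Engineered cysteines can form disulfide dimers that survive TCEP, as human cytochrome b5 T70C does, and your mutant might too. Overnight, excess maleimide also labels amino groups, so your transition could come from dye anywhere on the protein.

Reduce with 10 mM DTT for 30 minutes at room temperature. Desalt thoroughly, since DTT consumes maleimide, and check for monomer on a nonreducing gel. Label immediately after desalting, using fivefold dye for two hours. Start the urea series once peptide mapping finds dye only on the loop cysteine.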